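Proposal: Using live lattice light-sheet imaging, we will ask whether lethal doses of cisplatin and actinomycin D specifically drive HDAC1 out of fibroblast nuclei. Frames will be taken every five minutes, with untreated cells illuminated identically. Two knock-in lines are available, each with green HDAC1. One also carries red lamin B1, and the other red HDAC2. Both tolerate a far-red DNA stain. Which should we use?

Review: Phototoxicity comes to mind first, but the identically illuminated controls will reveal it. The harder problem is claiming that one protein is targeted while the whole cell is being dismantled. A general loss from the nucleus can mimic targeted export unless something equally free to leave is seen to stay.

Lamin B1 would outline the nucleus nicely, but it can remain even in a leaky one. Beside it, any HDAC1 shift could look selective, and both drugs might be assigned a mechanism that neither uses. Whether they release proteins broadly here needs testing.

Take the HDAC2 line, which supplies a nuclear paralog of similar size, and film it under both drugs. One drug can't vouch for another: TNF with Smac mimetic releases RARγ but not RARα, while TNF with cycloheximide and z-VAD releases the pair. Compare cytoplasmic fractions in frames before rupture, and confirm by fractionating untagged cells. If only HDAC1 moves, report selectivity relative to HDAC2 for that drug. If both move, drop the HDAC1-specific claim and, since these paralogs share complexes, check an unrelated soluble nuclear protein too.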